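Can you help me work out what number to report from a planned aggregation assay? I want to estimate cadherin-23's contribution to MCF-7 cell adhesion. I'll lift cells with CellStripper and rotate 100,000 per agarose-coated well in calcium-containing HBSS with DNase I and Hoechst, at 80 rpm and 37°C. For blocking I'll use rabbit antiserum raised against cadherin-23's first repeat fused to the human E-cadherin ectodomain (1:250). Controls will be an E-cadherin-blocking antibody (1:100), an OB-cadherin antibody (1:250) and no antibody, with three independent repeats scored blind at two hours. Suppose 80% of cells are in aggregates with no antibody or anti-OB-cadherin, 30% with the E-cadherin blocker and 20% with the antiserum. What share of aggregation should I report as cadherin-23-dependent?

You shouldn't report any share as cadherin-23-dependent from this design. You could say that the antiserum reduced aggregation from 80% to 20%, a 75% relative reduction, but you couldn't assign that effect to cadherin-23.

The difficulty is the immunogen. The rabbit received the human E-cadherin ectodomain as well as one cadherin-23 repeat, so the serum very likely contains antibodies against E-cadherin itself unless they have been removed. That ectodomain has five repeats and makes up most of the fusion. MCF-7 cells rely heavily on E-cadherin for adhesion, and your own blocker would show that inhibiting it takes aggregation down to 30%. Anti-E-cadherin activity could therefore account for most or all of the antiserum's effect.

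Nor can you credit the extra ten percentage points to cadherin-23. The two reagents differ in concentration, affinity and epitopes, and a polyclonal serum could simply block E-cadherin more completely. The OB-cadherin control shows that adding an antibody need not disrupt aggregation, but it says nothing about this serum's specificity. Blind scoring and repeats would only measure the ambiguous effect more reliably.

I would deplete the serum on immobilised E-cadherin ectodomain, or affinity-purify it against the cadherin-23 repeat alone. Confirm that the resulting antibody still binds cadherin-23 and no longer binds E-cadherin, then compare it with matched preimmune IgG. Independently, knock down or knock out cadherin-23, checking that surface E-cadherin is unchanged. A specific antibody should have little further effect in cells lacking cadherin-23.

With that validated reagent, report (control aggregation minus blocked aggregation) divided by control aggregation, with its uncertainty across the three repeats. Call it the fraction of aggregation sensitive to cadherin-23 blockade at two hours, since the contributions of different cadherins need not add to 100%.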